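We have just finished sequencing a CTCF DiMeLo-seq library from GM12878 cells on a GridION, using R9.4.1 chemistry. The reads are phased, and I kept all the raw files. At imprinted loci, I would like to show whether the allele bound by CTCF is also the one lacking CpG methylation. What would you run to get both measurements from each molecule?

I would use nanoHiMe twice, once for CpGs and once for 6mA in approximately 50-bp windows, then combine the calls per molecule and split them by haplotype. Nanopolish serves equally well for the CpGs, because both hidden Markov model tools withstand adenine labelling.

Avoid taking CpGs from Megalodon's joint all-context output. Surrounding 6mA sharply reduces its accuracy, which would affect the bound allele most and could distort your allelic difference. The supporting evidence is still slim, so verify those loci against allele-resolved bisulfite data.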